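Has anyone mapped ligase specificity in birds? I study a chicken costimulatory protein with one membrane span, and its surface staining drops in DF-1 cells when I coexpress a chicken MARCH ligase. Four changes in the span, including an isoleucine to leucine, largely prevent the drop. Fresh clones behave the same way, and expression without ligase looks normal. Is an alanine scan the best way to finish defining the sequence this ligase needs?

First find out whether it needs that sequence at all. A helix may only have to be permissive, and even a change as mild as yours can make it obstructive. More point mutants would share that ambiguity.

Swap the full hydrophobic span for the same number of valines, retaining the anchoring residues at its edges, both juxtamembrane regions and the tail lysines. Check that surface expression is comparable, or you cannot interpret the swap. Run it with wild type and a resistant tail truncation.

Using geometric mean fluorescence, compute 1 − (log P − log B)/(log M − log B), with P for ligase present, M for ligase absent and B for cells lacking your protein.

A wild-type score means the side chains you replaced are dispensable and your four mutants probably interfere. A score near the truncation supports a requirement, particularly if a second ligase still works. Scan several residues outside each boundary too, since specificity can lie there.

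The evidence for this problem is narrow and its frequency is unknown, so let the swap decide for your protein.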